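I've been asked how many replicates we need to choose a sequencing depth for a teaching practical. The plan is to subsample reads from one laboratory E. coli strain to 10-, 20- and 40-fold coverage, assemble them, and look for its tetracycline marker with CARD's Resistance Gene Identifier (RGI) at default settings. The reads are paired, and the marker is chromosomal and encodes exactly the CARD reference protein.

So a fixed score decides what I get to see. Such rules lose real cases that depart from the expected form, as when a fishing boat's port call goes uncounted because its transmitter was silent inside the harbour boundary. RGI can do this to a full-length, 99%-identical floR resistance gene in *Flavobacterium psychrophilum*, ranking it Loose and hiding it.

But that takes a gene that differs from the reference, and mine doesn't. Correctly assembled, it will be a Perfect hit. A miss will reflect the reads or their assembly, which is what I want to measure.

I'll keep the defaults, start with twenty random subsamples per depth, and recommend the lowest depth at which all twenty recover the marker.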